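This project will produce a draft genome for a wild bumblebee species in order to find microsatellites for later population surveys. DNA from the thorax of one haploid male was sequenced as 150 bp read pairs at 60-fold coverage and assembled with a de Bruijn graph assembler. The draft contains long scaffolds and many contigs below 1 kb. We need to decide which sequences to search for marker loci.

Short contigs arise wherever the assembly graph branches or coverage runs out. In diploids with about 1% heterozygosity or more, branches between alleles can shatter a draft and inflate it with redundant pieces, which calls for comparing mapped depth and heterozygosity with expectations. Our male is haploid, so he has no second allele to assemble separately. We will therefore treat the short contigs as ordinary fragmentation, run routine contamination and completeness checks, and search scaffolds of at least 1 kb for microsatellites with unique flanks.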